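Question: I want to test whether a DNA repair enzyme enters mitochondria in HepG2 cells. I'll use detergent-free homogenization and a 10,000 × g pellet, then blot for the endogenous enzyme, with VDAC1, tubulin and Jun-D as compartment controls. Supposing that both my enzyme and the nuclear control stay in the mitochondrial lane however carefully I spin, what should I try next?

Best answer: Your interpretation hangs on a control being found in only one place. Such claims usually come from a limited survey, and whatever the survey missed gets mistaken for the advertised target. F4/80, for example, is known as a macrophage marker, but in mouse brown fat after cold it also marks dendritic cells, which probably account for most of the apparent macrophage division.

In your blot, mitochondrial Jun-D would be mistaken for nuclei, and you might abandon a real localization as an artefact.

Jun-D and its relative c-Jun both inhabit mitochondria in HepG2, turning up in fractions with no detectable histone H3. So try H3 next, using 15–20 µg per lane and checking that the nuclear fraction stains strongly. If H3 is obvious in your mitochondria, repeat the 720 × g, 7-minute spin. If it is absent, disregard Jun-D and seek independent evidence for your enzyme, such as immunogold counts against a secondary-only control.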